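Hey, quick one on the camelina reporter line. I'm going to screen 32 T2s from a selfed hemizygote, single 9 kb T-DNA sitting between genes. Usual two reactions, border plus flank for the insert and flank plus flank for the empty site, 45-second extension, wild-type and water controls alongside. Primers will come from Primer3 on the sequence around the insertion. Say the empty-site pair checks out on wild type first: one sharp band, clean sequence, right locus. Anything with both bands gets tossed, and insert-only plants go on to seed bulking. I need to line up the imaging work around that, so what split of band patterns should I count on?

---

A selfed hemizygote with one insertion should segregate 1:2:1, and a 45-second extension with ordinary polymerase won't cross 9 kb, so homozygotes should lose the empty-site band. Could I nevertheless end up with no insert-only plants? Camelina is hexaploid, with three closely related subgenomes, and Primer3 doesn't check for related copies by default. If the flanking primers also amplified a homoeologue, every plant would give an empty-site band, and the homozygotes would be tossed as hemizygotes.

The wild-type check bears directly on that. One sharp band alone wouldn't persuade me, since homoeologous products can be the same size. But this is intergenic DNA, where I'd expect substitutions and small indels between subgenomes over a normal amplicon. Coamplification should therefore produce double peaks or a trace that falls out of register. But that holds only if the copies amplify about equally well. A homoeologue with a primer mismatch or two could lose to the perfect target in wild type and never show in the trace. What happens when the perfect target is gone? In a homozygote, the 9 kb insert takes both copies out of the race, and the homoeologue has the whole run to build a band of about the same size.

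The check therefore leaves out the one genotype you want. It would be enough for a locus with no close relatives, or if a confirmed homozygote had already given a blank lane. With three subgenomes and default Primer3 primers, you have neither assurance.

The genotypes should still be near 8:16:8, but the gel could show no insert-only plants, about 24 with both bands and 8 with only the empty-site band.

I'd drop the rule of tossing two-band plants and sequence their own empty-site products first. The right locus means a hemizygote, while homoeologue bases at the distinguishing positions mean a probable homozygote, which can go on to bulking. If all the carriers read as the right locus, I'd suspect an abnormal insertion and prefer another line. Pencil in imaging for about eight plants, and fix the dates once those reads are back.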